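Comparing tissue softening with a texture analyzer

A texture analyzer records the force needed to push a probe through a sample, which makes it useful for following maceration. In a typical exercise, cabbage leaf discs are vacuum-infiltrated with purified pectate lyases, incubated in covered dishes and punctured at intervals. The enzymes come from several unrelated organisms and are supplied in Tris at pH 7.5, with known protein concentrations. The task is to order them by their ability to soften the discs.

Using the stocks as supplied would partly measure how well pH 7.5 suits each enzyme. Optima range from about pH 4 to 9, and a lyase that destroys tissue in hours at its optimum may do little in a week elsewhere. A precise instrument cannot remove that bias, so the first two steps matter most.

1. Measure every pH profile. Span pH 3.8 to 10 with 50 mM acetate, MES, Tris and glycine, overlapping the buffers to reveal effects of their composition. Mix 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Read absorbance at 235 nm against matching blanks. Product formation in µmol/mL/min equals the slope per minute divided by (4.6 × path length in cm).

2. Dialyze each lyase at its own optimum, or the closest pH at which it is stable. Avoid phosphate, which precipitates calcium. Centrifuge, then measure protein and activity again.

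3. Bring all samples to one concentration between 0.3 and 0.5 mg/mL, with equal calcium. Dilute if the discs all collapse.

4. Pair each treatment with discs from the same leaf given that enzyme's final dialysate. If buffer alone harms them, lower its strength or use a milder pH. Include inactivated enzyme, preferably a catalytically dead variant.

5. Puncture fresh discs at about five hours, then daily for up to seven days. Express force relative to the paired control, and note dry necrosis separately.

6. Reassay apparent failures before rejecting them, and state the pH beside every rank.

The resulting order describes favorable conditions. For an application with a fixed pH, also compare the enzymes at that pH on the actual material. One buffer suffices if the profiles prove similar. Direct evidence in leaves is limited, mostly visual, and does not separate pH from buffer composition, so include a common-buffer series to see how much your order changes.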